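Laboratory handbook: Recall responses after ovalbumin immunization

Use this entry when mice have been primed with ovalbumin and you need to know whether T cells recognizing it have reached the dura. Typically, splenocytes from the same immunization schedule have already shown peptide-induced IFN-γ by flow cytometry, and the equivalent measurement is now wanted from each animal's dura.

Most people would copy the spleen protocol, making a suspension and adding peptide. Dural cells are scarce, however, and reportedly survive stimulation substantially better while still in the tissue.

1. Perfuse the mouse to remove circulating cells, then collect the dura whole in ice-cold PBS.
2. **Stimulate before digesting, to protect viability.** Submerge the membrane in RPMI with 10% serum, 10 mM HEPES, about 1 µg/mL cognate peptide and working-strength brefeldin A for 4 hours at 37°C in 5% CO₂.
3. Release the cells with 2.5 mg/mL collagenase D and 125 µg/mL DNase I in 1 mL RPMI with 2% serum and 10 mM HEPES, for 30 minutes at 37°C.
4. Pipette firmly, filter and wash twice to remove debris and enzymes. Stain for viability and surface markers before fixing, permeabilizing and staining IFN-γ.
5. Include no-peptide duras and unprimed mice to establish background and specificity.

The survival benefit is one laboratory's unquantified observation, so check live CD4+ counts under both orders before scaling up. Continue stimulating spleen as a suspension.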